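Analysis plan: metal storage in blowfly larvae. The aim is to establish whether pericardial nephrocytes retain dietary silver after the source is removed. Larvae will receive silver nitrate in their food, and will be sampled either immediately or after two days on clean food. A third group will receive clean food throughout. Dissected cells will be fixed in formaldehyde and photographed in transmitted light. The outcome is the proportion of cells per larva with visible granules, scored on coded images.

Images of this kind arise when nephrocytes pack ingested silver into inclusions whose colour also reflects their exposure to light. In fixed Drosophila garland cells, these can remain a faint yellow until UV browns them permanently. Scoring untreated slides could therefore count loaded cells as negative.

Because the effect is a qualitative observation from another species and cell type, we will test it first. Spare silver-fed tissue will be photographed before illumination and after totals of 5, 10, 20 and 40 seconds of mercury-lamp light through a DAPI filter. The shortest time giving full darkening, provisionally 10 seconds, will become the standard. If the granules start dark and do not change, the step will be omitted.

Otherwise, every field in all three groups will be located in brightfield, given that dose once through identical optics, and then recorded as a focus stack. Camera settings will be fixed on a UV-treated positive sample. The clean-food group must lack brown granules. We will report granule presence without converting darkness into silver mass.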